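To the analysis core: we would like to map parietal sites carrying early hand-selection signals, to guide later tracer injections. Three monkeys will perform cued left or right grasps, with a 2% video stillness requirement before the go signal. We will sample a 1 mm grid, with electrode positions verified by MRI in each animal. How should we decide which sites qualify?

Misplaced sites would ordinarily be our first concern, but your individual scans cover that. We would focus on the waiting period, which counts as motionless whenever movement stays within an allowance. Permitted movement can still carry information about the task, and a map of task responses will then include tissue that simply registers it. You could end up injecting a site that senses a finger flick, and publishing its connections as a selection circuit.

Tiny movements tied to the instruction can pass your 2% requirement, and are a possible, unproven source of transient post-cue tuning. Please send continuous motion traces for each hand, including a pre-cue baseline, with the spikes. Before scoring sites, we will try to recover the instructed hand from each monkey's accepted trials, using cross-validated linear discriminant analysis of cue and delay motion against shuffled labels. Early tuning in animals that beat the shuffles will be marked as possibly movement-related. A region will qualify only if its tuning also appears in an animal whose motion decodes at chance.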